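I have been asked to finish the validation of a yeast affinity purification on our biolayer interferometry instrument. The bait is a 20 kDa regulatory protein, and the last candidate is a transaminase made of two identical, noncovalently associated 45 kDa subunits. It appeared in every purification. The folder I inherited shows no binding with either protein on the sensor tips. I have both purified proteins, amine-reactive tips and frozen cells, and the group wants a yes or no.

What catches my eye is the pair of identical subunits. Concentrated stock will be mostly dimer, while lysate may have offered free subunits. If the bait binds where the subunits meet, both orientations hid its site. I need to test a monomer before answering.

1. If possible, I will fractionate untreated lysate by size exclusion and locate the enzyme by mass spectrometry. Elution near 45 kDa would suggest free subunits.

2. I will amine-couple it at low density with light activation, so most dimers hang by one subunit, and record the loading shift.

3. I will repeat both orientations at 0.05–25 µM without acidic regeneration.

4. If they stay flat, I will dip the enzyme tips in 10 mM glycine for 30–60 seconds and return them to buffer, working from pH 3 toward pH 2 and stopping at the mildest effective treatment.

5. The loading shift should level off near half. This is my crucial check. A smaller loss could mean incomplete dissociation, double tethering or dissociation during coupling.

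6. I will repeat the bait series. Saturation should be the remaining shift × bait mass / subunit mass, here 20/45, although only roughly on this instrument.

7. Acid can make proteins sticky, so unrelated analytes must not bind these tips, and bait must not bind an unrelated acid-treated protein. I will also screen 15–20 residue peptides from inside and outside the interface against immobilized bait at 20 µM, then titrate.

Specific, concentration-dependent binding means yes, with the binding form recorded. Negatives in both orientations and on verified monomer mean no. Unverified dissociation leaves it open, and irreversible unfolding would make the test unsuitable.

If I repeat the purification, I can free hidden partners by holding lysate at pH 2 for one minute on ice, neutralizing and using it promptly beside untreated lysate.

The evidence behind all this is thin, so my controls matter. Even a positive will establish neither native folding nor function in cells.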